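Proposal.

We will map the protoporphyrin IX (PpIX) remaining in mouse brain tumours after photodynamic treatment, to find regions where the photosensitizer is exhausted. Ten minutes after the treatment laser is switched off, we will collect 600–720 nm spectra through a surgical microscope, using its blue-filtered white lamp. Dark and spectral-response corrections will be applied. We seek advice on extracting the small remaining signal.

Review. A small signal must be separated from a background whose shape you have yet to specify. If that shape is dictated wrongly, the quantities still adjustable will make up the difference. Plant virologists meet this when counting founding genomes with two coloured reporters: assuming equal colour shares, when they are unequal, yields too few founders.

Your equivalent would be to require a falling background because autofluorescence falls. The lamp also leaks light through its filter, and neither correction removes it. Its reflection can dominate and make the background rise. Disallowing that would widen uncertainties and probably depress weak PpIX, so treatment would seem to have exhausted more of the drug than it had.

Please fit every pixel with a straight background, free to tilt in either direction, alongside nonnegative PpIX and photoproduct spectra. The photoproducts matter especially after treatment. Obtain the coefficient covariance as s²(AᵀA)⁻¹, where s² is the residual variance and A the design matrix. Call PpIX present when it exceeds its own 99.99% confidence half-width. Before interpreting empty regions, add known weak signals to blank spectra and establish how much you can recover.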